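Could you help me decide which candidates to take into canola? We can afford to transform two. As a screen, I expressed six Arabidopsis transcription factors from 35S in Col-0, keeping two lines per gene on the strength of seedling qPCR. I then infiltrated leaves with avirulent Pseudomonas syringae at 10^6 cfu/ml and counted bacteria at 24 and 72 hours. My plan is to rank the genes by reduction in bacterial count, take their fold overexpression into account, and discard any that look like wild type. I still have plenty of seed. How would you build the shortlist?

Before discarding anything, find out which candidates were actually in excess during the challenge. Seedling values could mislead your ranking in either direction. Within roughly a day, Pseudomonas-infiltrated leaves can show lower, unchanged or higher 35S output. Infection may also switch on the native gene until Col-0 has as much transcript as your line.

**Repeat the challenge.** Grow Col-0 alongside both lines for each gene, with an untreated baseline and time-matched mock infiltrations.

**Sample what you phenotype.** Above all, take expression samples from the same infiltrated leaves that supply your 24- and 72-hour counts. Include a collection between 14 and 20 hours. The onset of any change is unknown, so claims about earlier events need earlier samples. Claims about distant leaves need their own samples too.

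**Quantify RNA and protein.** Altered turnover can make the two disagree. Choose assays that recognise both the endogenous and introduced products, and confirm that your references stay constant during infection. A second 35S construct is unsuitable as a reference. For any GUS fusions you stain, grade midvein, secondary veins and mesophyll separately from 0 to 4, compare like tissues, and back this up with fluorometry because staining saturates.

**Work out two ratios per harvest.** Divide the infected line by its mock to get retention. Divide the infected line by infected Col-0 to get overexpression, which replaces your seedling figure.

**Then sort the candidates.**

- Advance genes with verified excess and lower counts in both lines.
- Give lower priority to those with verified excess protein and ordinary counts.
- Mark those with neither excess nor a phenotype as unresolved, since there may have been too little protein to test them.

Please do not borrow a correction factor. Support for a drop is limited, and nobody knows why laboratories get different outcomes, so establish the direction and size for each construct before committing to canola.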